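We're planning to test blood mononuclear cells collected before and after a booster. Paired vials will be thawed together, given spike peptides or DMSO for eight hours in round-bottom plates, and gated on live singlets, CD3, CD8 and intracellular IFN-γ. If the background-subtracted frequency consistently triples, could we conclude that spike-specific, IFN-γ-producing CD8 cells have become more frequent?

**Best answer:** You're defining a population by a trait, which overcounts it whenever others share that trait. Neuroscientists meet this when immature cells pass the marker and electrical tests used for mature, myelin-forming ones.

Your potential impostors are mucosal-associated invariant T and γδ cells. Along with NK cells, they respond to IFN-γ released by true responders, and can account for most producers at 24 hours. Such cultures need lineage exclusions, since neither DMSO subtraction nor CD69 gating removes the excess.

But that second wave takes time, and you stop at eight hours. With spike peptides and these cells, the producers at that point are conventional T cells.

So yes, your conclusion would hold. Keep your gates, subtract each sample's own DMSO value, and report the paired change across donors with its confidence interval.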